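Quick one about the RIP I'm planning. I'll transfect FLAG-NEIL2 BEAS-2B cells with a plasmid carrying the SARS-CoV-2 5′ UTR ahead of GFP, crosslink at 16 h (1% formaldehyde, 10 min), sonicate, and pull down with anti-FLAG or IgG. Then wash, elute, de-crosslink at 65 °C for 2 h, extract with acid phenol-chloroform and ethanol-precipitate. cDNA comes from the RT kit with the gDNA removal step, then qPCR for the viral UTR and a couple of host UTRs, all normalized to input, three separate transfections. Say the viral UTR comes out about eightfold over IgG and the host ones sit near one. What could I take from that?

If it holds across the three transfections, you could conclude that NEIL2 associates with the viral UTR reporter RNA in these cells, in preference to the host UTRs you tested.

Plasmid carryover crossed my mind, since it would amplify with the same primers. But acid phenol removes most DNA from the aqueous phase, and the gDNA removal step clears plasmid too. Enough would have to survive both to rival cDNA from a well-expressed transcript, which is unlikely, and a routine no-RT well will document that.

Input normalization accounts for transcript abundance, and the flat host UTRs argue against general stickiness. Because formaldehyde also captures protein partners, describe this as association, which may be direct or within a complex.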